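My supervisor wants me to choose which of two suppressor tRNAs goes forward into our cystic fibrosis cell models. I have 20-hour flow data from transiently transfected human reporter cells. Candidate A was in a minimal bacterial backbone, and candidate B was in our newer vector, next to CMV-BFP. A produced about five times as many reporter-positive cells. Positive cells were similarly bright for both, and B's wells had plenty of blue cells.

I cannot drop B yet. Its neighboring Pol II cassette could account for the whole gap by suppressing Pol III output. That typically means fewer responders with ordinary brightness and a healthy marker, so the blue cells do not reassure me.

I will move B into A's backbone, since merely inverting CMV-BFP is unlikely to rescue it. Then I will transfect equal copy numbers, supply BFP separately to both, and rank them by responders per live cell. Support for this effect is limited, so I will run B's old construct alongside.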